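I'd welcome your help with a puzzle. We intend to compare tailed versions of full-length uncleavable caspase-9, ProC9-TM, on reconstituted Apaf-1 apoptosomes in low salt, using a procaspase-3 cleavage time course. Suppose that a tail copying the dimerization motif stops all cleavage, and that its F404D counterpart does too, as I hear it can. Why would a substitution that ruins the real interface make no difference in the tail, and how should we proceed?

Expect exactly that: the F404D tail silences ProC9-TM on apoptosomes. It probably still binds the enzyme's intact motif in low salt, but this is unproven, and the added aspartate might instead inhibit through a separate charge effect.

You can fix the control without settling the cause. A scrambled tail preserves activity here, so the block isn't a generic consequence of fusion. Shuffle the native five residues, retain the linker, and run your time course with equal concentrations of unfused, native-tail and scrambled-tail enzyme. Confirm that the scramble tracks the unfused protein, and make it your negative control.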